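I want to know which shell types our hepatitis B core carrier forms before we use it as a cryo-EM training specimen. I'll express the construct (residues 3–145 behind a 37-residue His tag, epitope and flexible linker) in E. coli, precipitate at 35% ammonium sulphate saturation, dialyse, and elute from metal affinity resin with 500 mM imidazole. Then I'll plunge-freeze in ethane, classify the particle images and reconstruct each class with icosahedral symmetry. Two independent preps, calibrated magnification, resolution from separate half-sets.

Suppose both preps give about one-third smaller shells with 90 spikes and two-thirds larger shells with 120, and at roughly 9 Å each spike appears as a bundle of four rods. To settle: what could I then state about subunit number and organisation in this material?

The subunit count rests on a comparison with the established hepatitis B core structure, in which each spike is a dimer and each monomer contributes one helical hairpin to a four-helix bundle. This material differs from that reference by a 37-residue extension on every subunit, which could conceivably distort the fold. To change the count, however, it would have to alter how many chains make a spike while preserving both the four-rod bundle and the two familiar lattices. That is very unlikely. Residues 3–145 retain essentially the whole assembly domain, and a flexible linker lets the extension lie outside the fold. Helices are resolvable at about 9 Å, and icosahedral averaging does not impose four rods on a spike at a general position, so their appearance is real evidence of the usual architecture. Small local shifts would remain undetected but would not affect the count.

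The imaged particles may also differ from the population originally assembled. Precipitation, affinity capture and entry into thin ice need not treat the two sizes equally, and any such bias would recur in both preps instead of cancelling. It could shift the ratio appreciably, but it would not change the number of subunits in either shell.

The material can therefore be described as a mixture of two icosahedral forms built from core protein dimers. The smaller shells are T=3, with 180 subunits arranged as 90 dimers, and the larger are T=4, with 240 subunits arranged as 120 dimers. Each spike is a four-helix bundle formed by two subunits. Roughly one-third of the classified particles are T=3 and two-thirds are T=4, a ratio that describes the purified, frozen specimen. The maps support the normal helical fold despite the extension, although they do not establish side-chain positions or the conformation of the tag.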